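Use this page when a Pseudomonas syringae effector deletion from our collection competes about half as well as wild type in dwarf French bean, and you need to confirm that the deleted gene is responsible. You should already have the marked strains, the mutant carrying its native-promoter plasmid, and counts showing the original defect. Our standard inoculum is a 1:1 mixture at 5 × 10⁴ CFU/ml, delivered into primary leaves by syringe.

1. Reserve plants for two weeks after infiltration, because a working plasmid may show no benefit when the defect first appears.
2. Record day 14 as the deciding harvest before starting, since rescue may need the late plateau to emerge.
3. Sample mutant and complemented competitions against wild type on days 4, 7 and 14. Few genes support these dates, so check yours across the series.
4. Divide output ratios by input ratios. Accept rescue only when the complemented value significantly exceeds the mutant's and the mutant's remains below 1, because defects can fade unaided.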